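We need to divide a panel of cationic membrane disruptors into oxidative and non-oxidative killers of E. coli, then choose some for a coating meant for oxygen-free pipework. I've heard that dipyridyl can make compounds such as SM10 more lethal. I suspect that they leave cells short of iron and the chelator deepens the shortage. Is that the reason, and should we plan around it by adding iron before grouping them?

Possibly, but neither iron shortage nor your fix is established. Damaged envelopes might instead sensitise cells to dipyridyl. What is known is that otherwise nonlethal dipyridyl raises SM10's killing, radical probe signal and DNA breaks in an aerobically grown E. coli strain.

Other labs' findings are mixed, so check each compound, leaving failed rescue uninterpreted unless the signal reaches baseline. Group your panel by aerobic versus anaerobic killing, without chelator or extra iron, and advance those that still kill, with little probe signal, when oxygen is verifiably absent.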